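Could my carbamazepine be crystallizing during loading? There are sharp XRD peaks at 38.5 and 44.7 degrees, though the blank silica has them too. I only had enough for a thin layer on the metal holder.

Those peaks are almost certainly from your holder. With copper radiation, 38.5 and 44.7 degrees match aluminium (111) and (200), and the beam easily passes through a thin silica layer. That's why the blank has them too, and scanning the empty holder will confirm it.

Crystalline carbamazepine would show mainly between 5 and 30 degrees, with the usual form III giving peaks near 13.1, 15.3 and 24.9. If you see only the broad silica hump there, you have no evidence of crystallization.

A thin layer can hide a small crystalline fraction, though, so rescan that range slowly, ideally on a zero-background silicon plate. A physical mixture at the same loading will show whether you could detect crystals. You can also run a few milligrams by DSC, looking for melting around 175–192 °C.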